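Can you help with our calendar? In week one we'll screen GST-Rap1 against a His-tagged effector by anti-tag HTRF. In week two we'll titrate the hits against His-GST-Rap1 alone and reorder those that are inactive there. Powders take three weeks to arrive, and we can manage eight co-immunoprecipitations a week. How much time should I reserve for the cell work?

That depends on your shortlist, which is being set by a control containing the target itself. A filter of that kind can remove compounds for binding the right protein. Rap1 ligands may dim the dual-tagged construct, perhaps through altered association of GST fusions, so you could spend your cell time on a list stripped of binders.

Don't count effector-free activity as an established artefact. Keep those compounds, and add His-GST dose responses to week two, alongside the primary assay. Set His-GST-Rap1 to match the primary signal, and give His-GST the same concentration, antibodies and buffer. Reject hits that inhibit His-GST at comparable doses, and reorder those that leave it flat. When the powders arrive, allow a slot for SPR against Rap1 without GST. Then reserve co-immunoprecipitation time for that shortlist, counting vehicle controls and repeats among your eight a week, with confirmed binders first.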